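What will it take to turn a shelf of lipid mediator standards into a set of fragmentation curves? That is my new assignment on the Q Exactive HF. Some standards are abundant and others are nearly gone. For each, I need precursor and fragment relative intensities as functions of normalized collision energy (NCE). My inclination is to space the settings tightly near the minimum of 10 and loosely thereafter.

Curves made that way would look well supported while missing much of the change. On the Q Exactive HF, these compounds often keep almost the same relative intensities from NCE 10 to about 18, so my tight cluster would often be mere replicates.

For abundant standards, I will spend the two minutes needed to measure every integer from 10 to 60, with about 16 scans each.

For each scarce one, I will start with about 15 scans at each of 10, 14, 18, 20 and 24. If the first three differ beyond scatter, the low settings stay. If all five agree, I must look higher for the end of the flat range. If movement starts around 18 to 24, I will first try one flat-range point and dense coverage above, such as 10, 18, 20, 22, 24, 27, 32 and 40 for an edge at 18. I cannot assume this is as accurate as sweeping. A fragment still growing at 40 sends me on toward 60.

After extracting ions within 5 ppm and dividing by each scan's summed intensity, I will fit this log-normal form to each ion:

I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)).

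Here E stands for NCE, s for scale, δ for shift, μ for position and σ for width. Four parameters demand at least five energies, and the whole flat range counts as one. I will use least squares, bounded so that σ and E+δ stay positive, launch it from a grid of initial guesses, and select the lowest Akaike information criterion.

Residuals plotted against NCE will expose systematic misses at either end. Full sweeps generally leave them well below 0.1 in relative intensity. Where the bottom end fits badly, I will try a refit without the flat points and see whether the higher residuals shrink. For every flat range I find, I will deliver the measured values, with predictions starting only above it.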